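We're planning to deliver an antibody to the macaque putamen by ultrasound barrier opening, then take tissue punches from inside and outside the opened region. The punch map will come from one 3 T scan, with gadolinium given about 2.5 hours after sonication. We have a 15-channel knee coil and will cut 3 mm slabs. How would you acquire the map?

You will be sorting samples by a label that is present along its supply route as well as at its destination. Unless the readout tells those apart, some samples get assigned to the wrong group, and real differences between groups shrink.

The supply route here is the bloodstream. A bright vessel on FLASH could send an unopened punch into your "inside" group. On MPRAGE, faint leakage can disappear into the tissue contrast, putting opened tissue "outside". Either would make antibody delivery look less selective than it is.

Take MPRAGE before contrast, for registration only. Then give 0.1 mmol/kg gadolinium and make the map with T1-SPACE, a variable-flip-angle 3D turbo spin echo, using TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels. Besides having a flatter background, it suppresses flowing blood, which helps isolate the gadolinium that has left the vessels.

It hasn't helped in every laboratory, so compare it with post-contrast gradient echo before any terminal session. Make sure that large vessels are dark, and exclude slow veins and choroid plexus in three planes before marking punches.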